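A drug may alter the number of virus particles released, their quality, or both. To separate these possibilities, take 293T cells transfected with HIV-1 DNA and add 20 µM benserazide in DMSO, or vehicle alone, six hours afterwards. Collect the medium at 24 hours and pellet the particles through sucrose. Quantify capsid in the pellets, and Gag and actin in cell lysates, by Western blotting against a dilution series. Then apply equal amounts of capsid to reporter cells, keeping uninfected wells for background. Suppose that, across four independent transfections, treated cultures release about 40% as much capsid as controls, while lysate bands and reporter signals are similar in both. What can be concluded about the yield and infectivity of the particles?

Your design separates the two questions, since the pellets measure output and equal capsid input measures infectivity per amount of virus. The main alternative to consider is that benserazide simply makes the cells sick. To explain a 60% fall through cell loss or reduced protein synthesis, toxicity would have to be substantial, and you would expect less Gag, or less Gag and actin, in equivalent portions of lysate. Both are similar, and your dilution series guards against saturated bands hiding a difference. Subtler metabolic stress could contribute to a release defect, but that bears on the mechanism and leaves the measured yield intact.

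Drug carried into the reporter wells could also distort the comparison, but pelleting through sucrose removes most free compound, and there is no loss of signal for carryover to explain.

With reporter signals above background and in the responsive range, you can conclude that benserazide lowers particle yield to about 40% of control without detectably changing infectivity per unit of capsid. Total infectious output should therefore also be roughly 40%. Unchanged cellular Gag points to less efficient assembly or release, although it does not identify the step or the drug's target.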